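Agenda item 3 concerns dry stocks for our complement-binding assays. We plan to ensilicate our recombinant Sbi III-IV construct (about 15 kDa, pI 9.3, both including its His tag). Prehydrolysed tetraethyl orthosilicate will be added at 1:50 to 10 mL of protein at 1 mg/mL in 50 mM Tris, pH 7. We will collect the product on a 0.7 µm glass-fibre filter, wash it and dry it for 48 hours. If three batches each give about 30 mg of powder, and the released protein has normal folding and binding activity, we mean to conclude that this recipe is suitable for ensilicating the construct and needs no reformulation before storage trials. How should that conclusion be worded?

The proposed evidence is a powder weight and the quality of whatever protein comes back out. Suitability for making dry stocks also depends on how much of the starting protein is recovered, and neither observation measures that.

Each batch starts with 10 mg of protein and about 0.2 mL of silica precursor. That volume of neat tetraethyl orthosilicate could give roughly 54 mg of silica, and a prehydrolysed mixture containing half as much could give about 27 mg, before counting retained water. What if the protein were failing to associate with that silica? The likely signs would be small particles passing through the 0.7 µm filter, little powder, and little protein to release after washing. The supposed results are the opposite: three substantial yields, of a size that fits protein plus silica, with active protein coming back out.

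The chemistry points the same way. Ensilication depends on negatively charged silica gathering around a positively charged protein. With a pI of 9.3, tag included, this construct is clearly positive at pH 7, and the recipe has no added divalent salt to bring silica down without it. Weight alone gives no exact recovery, but nothing here suggests poor capture, and the conclusion claims no percentage. That figure can be recorded when released protein is quantified for the binding assays. Normal folding and binding address damage during drying and release.

If the results are as described, write: "This recipe reproducibly gives filterable powder from which folded, binding-competent Sbi III-IV is recovered, and is suitable for storage trials without reformulation." Then begin those trials.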